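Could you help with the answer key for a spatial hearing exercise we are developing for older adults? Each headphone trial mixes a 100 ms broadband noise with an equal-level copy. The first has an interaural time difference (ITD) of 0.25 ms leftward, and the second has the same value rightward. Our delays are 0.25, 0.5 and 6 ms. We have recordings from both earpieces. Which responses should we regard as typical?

Provisionally enter right for 0.25 ms and left for the others. Offer a "two sounds" response too, because images often split beyond about 4 ms.

Confirm the key by plotting right-minus-left level over your recordings' full bandwidth. At 0.25 ms, the copies coincide in the right ear, so every level difference favors the lag. At the longer delays the sign keeps reversing, and the lead prevails.

Take particular care with 0.5 ms. Long-term phase is uninformative, and 500–750 Hz favors the right by roughly 8 dB or more. A key built on that band would mark ordinary leftward answers wrong. Reversing level differences seem to count for little, while the overlap itself supports the lead, possibly because listeners favor ITDs during rising envelopes within each auditory band.

To measure that support, add trials made from two independent noises and subtract their responses from those for identical noises.

Finally, pilot with normal-hearing adults and your intended age group, including delays between 0.25 and 0.5 ms. The evidence is too limited to treat an unexpected answer as impairment.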